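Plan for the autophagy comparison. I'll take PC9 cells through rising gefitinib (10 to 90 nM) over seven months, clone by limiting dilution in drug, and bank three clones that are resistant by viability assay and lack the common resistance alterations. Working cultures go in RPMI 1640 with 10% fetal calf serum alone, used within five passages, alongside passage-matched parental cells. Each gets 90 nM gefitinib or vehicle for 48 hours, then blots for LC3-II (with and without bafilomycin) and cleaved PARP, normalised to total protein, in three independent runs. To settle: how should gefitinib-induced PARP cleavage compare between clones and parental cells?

My first question is whether the clones will stay resistant in plain medium. Without a common resistance alteration, they could owe their phenotype to a reversible adaptation. But to erase the contrast, most cells in all three clones would have to revert within five passages, roughly two to three weeks. Briefly exposed persisters can do that, whereas lines selected for seven months and cloned while growing in drug are usually much more stable. I'd expect modest drift at most.

What else could the handling do? Bafilomycin can itself promote apoptosis with long exposure, so I'll confine it to the last few hours and compare PARP in the lanes without it. Aspirating and rinsing remove detached apoptotic cells, which would mainly understate the parental signal. That would probably narrow the gap without reversing it, and pooling floating and attached cells avoids it. The vehicle is matched and can be very dilute at this dose, while the growth factors in 10% serum don't ordinarily rescue PC9 cells from gefitinib. Their mutant EGFR should be inhibited well enough at 90 nM to trigger apoptosis within 48 hours.

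So I expect gefitinib to raise cleaved PARP clearly in parental cells and much less, or barely at all, in the three clones, each judged against its own vehicle control. The clones are meeting a concentration they were selected to grow in, and the short spell without drug is unlikely to change that comparison.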